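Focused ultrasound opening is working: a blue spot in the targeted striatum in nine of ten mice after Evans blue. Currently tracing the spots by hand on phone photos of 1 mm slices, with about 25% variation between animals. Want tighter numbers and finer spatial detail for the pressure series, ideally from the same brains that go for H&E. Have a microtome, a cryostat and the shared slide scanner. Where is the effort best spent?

Spend it on staining leaked endogenous IgG in paraffin sections adjacent to your H&E.

1. Perfuse at a fixed interval, say one hour after sonication, and cut 5 µm sections every 250 µm through the focus.
2. Quench peroxidase, then apply anti-mouse IgG HRP polymer and DAB, with no primary antibody. Try existing blocks first.
3. Scan and measure stained area and optical density in QuPath against the opposite striatum, using one threshold. Summed area times spacing gives volume.

Keep the blue spot as your targeting check, but leaked dye may be invisible in brightfield at 5 µm. If the scanner has a Cy5 channel, Evans blue fluorescence on cryosections is quicker than IgG staining, though the H&E will be poorer. Some of that 25% probably reflects skull and microbubble differences, so also standardise bubble mixing, dose and injection timing.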